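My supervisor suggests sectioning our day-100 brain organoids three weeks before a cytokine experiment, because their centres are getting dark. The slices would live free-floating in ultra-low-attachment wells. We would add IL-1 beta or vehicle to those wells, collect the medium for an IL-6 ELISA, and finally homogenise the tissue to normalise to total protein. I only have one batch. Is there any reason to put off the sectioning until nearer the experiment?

No, go ahead and section them now. Opening up the tissue shortens the distance that oxygen and nutrients must travel, which helps limit further death in the middle.

Cutting ahead becomes a problem when slices must later stick to coated glass and send out processes. A few days adrift can be enough to compromise that, so for such work you would keep the organoids whole, put up with some necrosis, and plate after just 1–3 hours of recovery. Your slices remain free-floating until you homogenise them, and your readout comes from the medium. Nothing in the experiment depends on their adhesiveness, so waiting would mean three more weeks of poorly supplied cores for no gain.

Cut at a uniform thickness, keep the pieces with healthy rims, and feed them on your normal schedule. Some may develop a hole where tissue that was already dead comes away, which is expected. Spread slices from each organoid across the treated and vehicle wells, then stimulate, collect and normalise as you planned.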